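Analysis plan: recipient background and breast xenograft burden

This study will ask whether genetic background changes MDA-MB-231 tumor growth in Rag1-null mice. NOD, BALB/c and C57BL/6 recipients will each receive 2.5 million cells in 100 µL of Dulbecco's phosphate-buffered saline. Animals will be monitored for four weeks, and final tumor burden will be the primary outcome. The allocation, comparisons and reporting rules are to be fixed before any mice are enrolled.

The conventional first choice would be to implant every mouse in the mammary fat pad and run a one-way comparison of strains. For this line, dose and duration, that site shows no detectable strain difference, although flank tumors are largest in NOD and smallest in C57BL/6. The flank has its own blind spot, since the effect of host integrin α11 loss in SCID mice is detectable only in the fat pad. We will therefore analyze strain at both sites.

1. Within each strain, age-matched females will be randomized to the flank or the fourth fat pad, giving six groups with one tumor per mouse. Group size will be based on the smallest strain-by-site interaction of interest.

2. All groups will share a cell preparation and matched implantation and analgesia procedures, with injection order balanced. This keeps sex and handling from being confounded with location.

3. Placement will be verified at necropsy, and coded tumors will be weighed. Calipers will serve for monitoring only, because they can mismeasure fat pad masses. Misplaced implants, failed takes and early removals will be reported by group.

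4. We will fit the model log(weight) = strain + site + strain × site and test the interaction directly. Mice without tumors will enter a separate analysis of take rate.

5. The main contrast will be the NOD-to-C57BL/6 ratio of geometric mean weights at each site. We will also divide the flank ratio by the fat pad ratio, giving 95% confidence intervals for all three quantities. BALB/c contrasts will be secondary.

6. An interaction will be read as showing that the strain effect depends on site, without assigning a mechanism. Every null statement will name its site.

Follow-up work may use a single site if both show a similar strain gap with narrow intervals. If the ratios differ, the intervals are wide or neither site shows a gap, we will continue with both.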